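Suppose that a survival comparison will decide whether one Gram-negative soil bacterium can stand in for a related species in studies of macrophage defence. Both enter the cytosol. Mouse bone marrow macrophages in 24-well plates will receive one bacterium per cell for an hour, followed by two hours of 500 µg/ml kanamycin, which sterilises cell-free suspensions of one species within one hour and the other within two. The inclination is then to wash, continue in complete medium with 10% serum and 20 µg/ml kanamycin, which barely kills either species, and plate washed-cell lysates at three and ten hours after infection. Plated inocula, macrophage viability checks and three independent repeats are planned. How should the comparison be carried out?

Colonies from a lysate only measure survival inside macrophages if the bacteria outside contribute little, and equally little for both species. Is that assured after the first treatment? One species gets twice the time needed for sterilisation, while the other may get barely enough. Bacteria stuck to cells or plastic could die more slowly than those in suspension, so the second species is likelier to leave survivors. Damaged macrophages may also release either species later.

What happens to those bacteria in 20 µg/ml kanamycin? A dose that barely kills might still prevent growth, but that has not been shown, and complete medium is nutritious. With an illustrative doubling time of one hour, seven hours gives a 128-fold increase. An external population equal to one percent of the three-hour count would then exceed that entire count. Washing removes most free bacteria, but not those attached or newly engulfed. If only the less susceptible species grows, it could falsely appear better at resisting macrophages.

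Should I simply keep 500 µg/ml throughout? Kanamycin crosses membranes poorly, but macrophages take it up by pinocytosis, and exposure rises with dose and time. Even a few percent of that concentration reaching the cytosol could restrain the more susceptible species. But pinocytosis continues at 20 µg/ml too, so can I assume that dose is harmless inside cells? The different sterilisation times suggest that any effect would fall unequally on the two species. Weak killing in medium sounds reassuring, and nothing in the design proves otherwise. The answer comes from a limited amount of experimental evidence rather than deduction: hours of such low exposure can depress intracellular counts enough to create a species difference that disappears without the drug. Lysate counts would not expose that bias, whereas I can measure extracellular growth directly.

After the two-hour kill, I would therefore wash three times and incubate in complete medium free of all antibiotics, including penicillin and streptomycin. Survival would be the ten-hour lysate count divided by the three-hour count. Because the slower-dying species may leave survivors, I would plate supernatants after washing, at intervals and at harvest. If those counts become appreciable beside the lysates, I would repeat with periodic medium changes. Provided they stay low, I would trust the comparison with reasonable confidence.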